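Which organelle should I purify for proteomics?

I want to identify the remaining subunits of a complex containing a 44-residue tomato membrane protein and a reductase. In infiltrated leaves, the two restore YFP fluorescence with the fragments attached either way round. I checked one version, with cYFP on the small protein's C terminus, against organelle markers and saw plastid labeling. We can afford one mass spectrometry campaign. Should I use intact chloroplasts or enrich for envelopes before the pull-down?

What stands out is that your choice of plastids rests on one fusion, whose tag is nearly twice the size of the protein carrying it. A YFP fragment can block one targeting route and leave another open. Your other fluorescent version might also label mitochondria, for example, and either proposed preparation would discard that pool along with its subunits. Having used the smaller fragment does not protect you.

Before purifying anything, coexpress each reciprocal pairing with every organelle marker and compare the images, with negative and single-fluorophore controls. Repeat with the small protein tagged at its N terminus. Use a combined OD600 near 0.3 initially, then a density series, since abundance can also change the destination.

If the versions agree on plastids, proceed there, choosing envelopes if a fractionation blot supports it. If they disagree, retain every candidate compartment and locate the untagged protein with antibodies before committing the budget. How often tags hide a compartment is not well established, but a few more infiltrations cost far less than analyzing the wrong fraction.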